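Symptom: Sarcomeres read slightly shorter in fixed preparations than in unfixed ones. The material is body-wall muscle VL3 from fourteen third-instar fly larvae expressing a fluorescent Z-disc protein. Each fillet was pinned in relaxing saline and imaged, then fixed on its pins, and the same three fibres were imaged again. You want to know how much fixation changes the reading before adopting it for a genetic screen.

Use an ordinary paired comparison. Body size causes trouble when the groups contain different animals, because bigger third instars tend to have longer sarcomeres. Here both readings come from the same fibre, so neither condition can contain larger larvae. No selection or correction for size is needed.

1. Pair each fixed image with its unfixed partner, and confirm the pixel calibration of both.
2. In the same region of each image, measure across a run of Z-discs and divide the distance by the number of intervals.
3. Subtract the unfixed value from the fixed value for each fibre. Keep all intact fibres, whether long or short.
4. Average the three differences within each larva. This gives fourteen independent values.
5. Calculate their mean and standard deviation, SD. The 95% confidence interval is the mean ± 2.16 × SD/√14. Testing this mean against zero is the usual paired t-test.
6. Report the change in micrometres and as a percentage of the unfixed length. Do not adjust away any shortening of the whole fibre, since that is part of what fixation does.
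7. Judge the shift against the effects you hope to detect, which may be only 1–1.5 µm, and process all screen samples identically.

Size will become relevant in the screen itself, where genotypes may grow differently. That comparison calls for one identified muscle and a common fibre-length window, for example 400–500 µm. Evidence for the size effect varies between labs, so check it then by plotting sarcomere length against fibre length. Tubby, which shortens sarcomeres, and reduced muscle activity, which can lengthen them, may also differ between genotypes. Neither differs between two images of one fibre, so your present paired estimate stands as calculated.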